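Tests that can fail for the same reason can be unanimous and wrong. Take a yeast growing beside a toxin-producing neighbour. You look for clearing, stain for dead cells and count colonies, and find nothing. Yet the microscope can show that the cells have elongated. All three tests asked only whether growth or survival suffered.

Or take fruit flies. Two ways of disabling a gene both make them ill, while inherited mutants lacking it are healthy. Possibly each method does its own unrelated damage, and illness is too general a sign to distinguish them. In neither case does the extra test cover the first one's weakness.

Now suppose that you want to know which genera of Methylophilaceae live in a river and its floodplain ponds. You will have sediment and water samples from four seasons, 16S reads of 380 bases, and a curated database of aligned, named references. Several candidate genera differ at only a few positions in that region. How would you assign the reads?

Notice that whichever programs you choose could all rest on one foundation, and would then inherit its flaws together. The programs are your three yeast scores, or your two fly methods. Their common weakness comes earlier, though, in the alignment and names, so looking harder at the output won't help. You could end up assigning one genus's habitat to another.

We don't know that this happens in Methylophilaceae. We suspect it because curated alignments and labels can mislead among close Comamonadaceae, where the tribe Lhab-A2 appears to unite true *Limnohabitans* with relatives of *Polaromonas*.

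So test the references themselves. Bring in near-full-length sequences from cultured members of every neighbouring genus, since an absent genus cannot expose a misplaced reference. Delete the gaps and align references and reads afresh, together. Build trees at full length, then at 380 bases. Give a genus name where the grouping stays supported in both, and elsewhere give the family and database label.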